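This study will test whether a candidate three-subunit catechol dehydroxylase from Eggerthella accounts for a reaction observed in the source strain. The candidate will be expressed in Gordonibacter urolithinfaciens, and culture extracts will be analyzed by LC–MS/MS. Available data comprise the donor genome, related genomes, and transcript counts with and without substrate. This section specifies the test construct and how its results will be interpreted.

The primary construct will contain the subunits, regulators and every substrate-induced neighbor, plus any shared accessory block if the locus is a tandem array. No gene will be excluded on annotation or replaced from another cluster, because seemingly unrelated genes can be essential and the host may not compensate. Product above the empty-vector background will count as confirmation. An inactive partial construct will not count against the candidate, even if protein is detected. Because individual requirements have been mapped only for the dopamine locus, we will determine ours through single deletions from an active construct.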